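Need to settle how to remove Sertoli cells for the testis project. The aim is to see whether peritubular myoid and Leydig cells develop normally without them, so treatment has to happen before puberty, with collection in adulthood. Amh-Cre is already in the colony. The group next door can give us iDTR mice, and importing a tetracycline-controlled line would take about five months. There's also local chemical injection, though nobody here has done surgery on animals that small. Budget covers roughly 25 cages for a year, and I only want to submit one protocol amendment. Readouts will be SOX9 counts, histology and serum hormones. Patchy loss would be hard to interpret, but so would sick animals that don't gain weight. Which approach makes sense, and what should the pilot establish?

I'd cross Amh-Cre to the iDTR mice and give diphtheria toxin. One systemic injection gives timed, near-complete Sertoli cell loss, and Rebourcet and colleagues used this combination to study myoid and Leydig development in 2014, so read their work first. The tetracycline line costs too much of your year, and local injection risks patchy loss and direct damage to the cells you're studying.

Use homozygous iDTR breeders if available, so about half the males are experimental and their Cre-negative brothers are toxin-treated controls. Add a Cre-positive vehicle group. Six breeding cages should leave room for the pilot and ageing cohorts.

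The pilot should first establish the lowest dose that clears Sertoli cells while preserving growth. Try single subcutaneous doses of 10, 30 and 100 ng, with three or four males each, working upwards in neonates. Weigh daily against littermates. Buy one lot of toxin and freeze single-use aliquots, since potency varies.

It should also settle age. Ablation around day 2 disrupts tubule structure and myoid differentiation and severely reduces adult Leydig numbers, whereas around day 18 the tubule outline largely survives. I'd start with day 18, adding day 2 if initial differentiation is your main question.

Collect at seven days, and keep a few extra males to adulthood to check for repopulation and health. Set your criterion beforehand, say over 95% loss of SOX9 cells. Count per testis because the organ shrinks, and exclude the rete, which also expresses SOX9. Measure LH and seminal vesicle weight alongside testosterone, which fluctuates widely.

Write both ages, the dose range, an optional second injection and weight-based endpoints into the one amendment. Include a busulfan comparison if you need to separate Sertoli loss from the germ cell loss that follows. If ablation is patchy, check recombination with a Cre reporter before raising the dose. If pups sicken, lower it, and suspect expression outside the testis if only Cre-positive animals suffer.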